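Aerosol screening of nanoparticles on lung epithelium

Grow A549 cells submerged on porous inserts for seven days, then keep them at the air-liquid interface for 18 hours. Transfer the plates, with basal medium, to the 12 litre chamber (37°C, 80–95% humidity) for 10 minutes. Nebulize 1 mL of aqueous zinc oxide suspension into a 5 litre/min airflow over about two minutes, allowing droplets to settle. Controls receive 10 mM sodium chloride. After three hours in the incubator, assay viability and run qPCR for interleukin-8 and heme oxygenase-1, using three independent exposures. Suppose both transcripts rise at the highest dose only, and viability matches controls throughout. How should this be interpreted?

Let's imagine our interpretation turned out wrong despite good-looking controls, and work backwards. One candidate is the exposure itself: if handling or droplets injured every insert, matching the saline control could conceal that injury. But ten minutes at 37°C and high humidity, with medium underneath, allows little drying. A 12 litre chamber has a floor of roughly 500 square centimetres, so even the whole millilitre would make a layer only about 20 micrometres deep. That small hypotonic load should equilibrate quickly with the basal medium. More decisively, the lower doses get the same handling and water load without induction, so these cannot readily explain a response confined to the top dose.

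Next we ask what saline cannot tell us about the material. Zinc oxide dissolves, particularly in acidic compartments after uptake, and zinc ions can induce both genes. That is likely to contribute substantially, but it is part of how zinc oxide acts. It would only mislead us if we claimed a particle-specific mechanism, which would need a soluble zinc comparison.

Finally, we have the clock. Transcripts can rise within three hours, while cell death may take much longer. Our top-dose cells could look viable now and be dying tomorrow, so calling that dose harmless would be the likeliest mistake. A 24 hour measurement would address it.

We can read this as an early zinc oxide response at the highest dose, with interleukin-8 indicating pro-inflammatory signalling and heme oxygenase-1 consistent with oxidative or metal stress, without detectable loss of viability at three hours. For these markers at this time, the detection threshold lies between the top two doses.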